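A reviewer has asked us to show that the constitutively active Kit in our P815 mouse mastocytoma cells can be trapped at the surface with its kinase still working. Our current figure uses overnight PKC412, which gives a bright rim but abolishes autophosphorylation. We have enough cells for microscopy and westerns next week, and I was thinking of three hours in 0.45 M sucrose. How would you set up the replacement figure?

Use 50 µM Pitstop 2 and 1 µg/mL filipin together for the full three hours at 37 °C, and show that mature Kit survives. Sucrose alone, like Pitstop 2 alone, blocks coated pits but seems to push the receptor down a filipin-sensitive pathway that degrades it over that same period. Sucrose can partner filipin, although it adds osmotic stress.

Build the figure with four columns showing solvent, Pitstop 2, filipin and the pair. Put Kit immunofluorescence on top and matching blots underneath, resolving the 160 kDa mature form from the 145 kDa immature form. Plot the mature signal divided by p85, relative to solvent. Your claim needs both a surface rim and a value close to one. Add phospho-Kit normalised to total Kit to address activity.

Keep filipin in the combination even if it does nothing alone, since its target route matters once clathrin is blocked. Reports are mixed and the evidence for rescue is slim, so run a pilot before promising this figure. If the band still fades, titrate fresh filipin while watching membrane integrity, and consider whether serum is binding the drugs.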